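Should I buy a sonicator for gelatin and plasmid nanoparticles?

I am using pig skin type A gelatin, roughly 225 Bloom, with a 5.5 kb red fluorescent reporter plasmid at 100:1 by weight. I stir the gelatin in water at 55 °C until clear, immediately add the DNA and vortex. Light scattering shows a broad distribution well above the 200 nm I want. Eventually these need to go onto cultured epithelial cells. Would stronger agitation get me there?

Try letting the gelatin cool before you spend anything. Adding DNA immediately means the particles form at 55 °C, which tends to make them much more heterogeneous and over double the diameter you would get at 37 °C, or even on the bench. One unconfirmed explanation is that gelatin loses the helices needed for compact packing above about 40 °C. Sonication leaves that temperature problem in place and can shear your plasmid.

Keep dissolving at 55 °C, using unsalted purified water at roughly pH 6. Afterwards, stand the gelatin and a 100 µg/mL DNA solution at 37 °C until both have equilibrated. Put the DNA into a matching volume of gelatin and give it one minute at your vortexer's fastest speed. Size this beside a hot preparation, since the evidence is narrow and your gelatin may differ.

Then tune the proportions between 20:1 and 100:1. Multiply the ratio by the DNA concentration to find the gelatin needed, so 70:1 takes 7 mg/mL. Measure zeta potential along with diameter and polydispersity. You are looking for 150–200 nm and a polydispersity index of roughly 0.2, a little above or below the neutral ratio. At neutrality itself, expect large clumps, which is why you cannot interpolate between good results.

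For your cell work, take the finished suspension through 30 minutes at 55 °C and 5 minutes at 0 °C a total of four times. The temperature that spoils assembly helps stabilize complexes that already exist, and no chemical crosslinker is required. Support for this step is confined to 30:1, so test it by taking nanoparticle tracking counts before and after four hours in 37 °C medium, with an uncycled control.

Redo the temperature and ratio checks if you change gelatin or buffer. This advice may not carry over to desolvation or salt-driven preparations.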